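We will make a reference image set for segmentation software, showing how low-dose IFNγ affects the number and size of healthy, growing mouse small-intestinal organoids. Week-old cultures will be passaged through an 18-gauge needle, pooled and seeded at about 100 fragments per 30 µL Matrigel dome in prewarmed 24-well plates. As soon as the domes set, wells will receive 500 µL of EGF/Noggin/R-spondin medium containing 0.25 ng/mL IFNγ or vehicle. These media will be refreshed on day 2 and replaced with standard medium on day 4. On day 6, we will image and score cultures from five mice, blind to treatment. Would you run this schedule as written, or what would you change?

The images are meant to show healthy, growing organoids responding to IFNγ, so the state of the tissue at first exposure matters. Matrigel carries growth factors and varies between lots, but both arms share it, and a small cytokine should penetrate a 30 µL dome. Vehicle accounts for any carrier protein. Prewarmed plates help the domes set, while matched medium changes remove secreted factors equally. Five mice and blind scoring give a reasonable comparison.

The needle does more than divide the cultures. It tears the epithelium, leaving fragments that must reseal and survive before they can grow. Adding IFNγ as soon as the domes set therefore treats wounded tissue. The medium matters here too, because it contains no added Wnt and leaves each fragment dependent on its own Paneth cells. IFNγ can deplete those cells and promote stem cell death. Although 0.25 ng/mL is low, a dose tolerated by an intact organoid could eliminate a fragment with little reserve.

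Vehicle wells experience the same injury, but cannot separate out an interaction between injury and cytokine. Lower counts could reflect failed establishment, and sizes would then describe selected survivors. The final two days in standard medium cannot restore lost fragments, and the images could be dominated by debris.

Fragments generally close within a day. Shifting the schedule by that much preserves four days of exposure and two of recovery, and ends at the age these cultures already reach before passage.

Seed in standard medium and allow 24 hours of recovery, confirming that fragments have sealed before dosing. Add IFNγ or vehicle on day 1, refresh on day 3, withdraw on day 5 and image on day 7. Excess killing of fresh fragments is a plausible risk rather than a certainty at this dose, but the delay clearly fits the stated aim better.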